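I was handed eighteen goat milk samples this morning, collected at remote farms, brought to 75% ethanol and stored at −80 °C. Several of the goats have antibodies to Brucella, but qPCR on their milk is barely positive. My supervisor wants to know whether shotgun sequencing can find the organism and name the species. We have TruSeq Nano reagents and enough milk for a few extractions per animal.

Total DNA from milk usually gives over 95% host reads, so an ordinary extraction could miss these bacteria altogether. I need to lyse the goat cells and digest their DNA first. My worry is that ethanol has opened the bacteria to the nuclease too, but that is no reason to abandon depletion. Brucella stored this way can keep enough protected DNA to be detected at a few tens of cells per mL. I will start with HostZERO.

For each extraction, I will thaw and mix 4 mL, which holds 1 mL of milk. I will spin it at 16,000 × g, take off all the supernatant and resuspend in 200 µL of PBS. Depletion must finish before I break the bacteria, which takes 3 minutes of bead beating at 50 Hz in a precooled mill. Purified yields will be small, so anything under 2 ng/µL goes into TruSeq Nano as a fixed 50 µL.

Support for ethanol tolerance is limited to one species and one kit, and I may still lose some target. I will therefore begin with a few samples split between depleted and undepleted extraction, plus unspiked negative milk and milk our containment lab spikes before adding ethanol. Depletion stays if Brucella reads per million rise and stand well above background.

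Each kit also gets a sequenced blank, since reagent DNA can look like a gain in families such as Pseudomonadaceae or Rhizobiaceae. I will save undepleted material for questions about staphylococci or resistance genes, which depletion can reduce.

I will classify with Kraken2 and check hits with BLAST. Naming the species takes about 1,000 Brucella reads, so dividing 1,000 by my pilot's reads per million gives the depth in millions. Finally, I will map to candidate genomes and pick the one with the fewest SNPs per covered base.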